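When is a negative control really negative? E. coli lacking an enzyme that supplies a surface sugar still leaks potassium when attacked by colicin N, a protein needing that sugar. Possibly a little sugar remains, since removing the enzyme that attaches it stops the leak.

Likewise, lamps switched off at the wall can still disturb deuterium MRI, probably because their electronics remain powered. Comparing on with off misses this noise, so the proper reference is the circuit isolated at its breaker. Both apparent zeros conceal activity.

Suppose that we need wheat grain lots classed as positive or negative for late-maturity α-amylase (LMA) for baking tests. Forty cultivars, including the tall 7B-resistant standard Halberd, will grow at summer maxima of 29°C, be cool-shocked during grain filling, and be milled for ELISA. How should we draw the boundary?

Halberd is our apparent zero, although its mechanism may differ. Such standards can express LMA after a summer shock, raising the boundary so that affected lots are labelled negative. Results vary between labs, so check ours. Having no equivalent of the breaker, we verify negatives in every run.

1. Grow Hartog, Janz, Halberd and susceptible controls, replicated, both shocked and unshocked.
2. Repeat the run unless Hartog and Janz stay near baseline and shocked susceptibles read clearly higher.
3. Excluding Halberd, set the boundary at the mean log optical density of shocked Hartog and Janz plus three standard deviations, and validate it locally.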